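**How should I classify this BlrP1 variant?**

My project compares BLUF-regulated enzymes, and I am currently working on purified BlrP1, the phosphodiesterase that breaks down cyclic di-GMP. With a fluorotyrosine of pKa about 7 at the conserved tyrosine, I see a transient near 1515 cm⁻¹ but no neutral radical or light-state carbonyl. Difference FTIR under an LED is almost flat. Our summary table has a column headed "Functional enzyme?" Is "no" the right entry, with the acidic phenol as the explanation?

**Best answer**

Enter "not determined" until you have measured cyclic di-GMP hydrolysis with the LED left on.

A missing transient band means that few molecules reach the lit state per flash. Under steady light, a two-state model gives the lit fraction as f = ΦσI/(ΦσI + 1/τ), with quantum yield Φ, absorption cross-section σ, photon flux I and lifetime τ. A long lifetime can therefore compensate for a poor yield.

The flat FTIR feels like independent proof, but it measures the change in that fraction between dark and light. If much of your protein already adopts a lit-like conformation, you can have a small difference and plenty of active enzyme.

Start by comparing the flavin's visible absorption in darkness and during prolonged illumination. Take even a slight red shift seriously, although it cannot settle the matter either way.

Then do the essential experiment, which is to measure initial hydrolysis rates for variant and wild type under identical continuous light. The pyrophosphate assay used for cyclases will not work for your reaction, so quench timed aliquots and quantify the pGpG product by HPLC. If you prefer a continuous optical readout, validate it against those aliquots.

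Run both proteins in darkness too, and compare their absolute rates. A raised dark rate points toward pre-activation, which fold activation alone would obscure.

Finally, vary the substrate and fit v = kcat[E][S]/(KM + [S]), provided the curve is hyperbolic. Put kcat, KM and kcat/KM in your table, since normal efficiency can coexist with slower turnover.

This caution rests on very limited cyclase evidence, and the two explanations remain unquantified, so your assay must decide for BlrP1. Avoid borrowing a pKa cutoff from another protein as well. Fluorination also alters reduction potential, and BLUF proteins differ in how much acidity they tolerate.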